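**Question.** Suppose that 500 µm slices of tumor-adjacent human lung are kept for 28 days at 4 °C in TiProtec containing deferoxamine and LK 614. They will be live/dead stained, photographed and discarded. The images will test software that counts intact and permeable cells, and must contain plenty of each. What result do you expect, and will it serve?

**Model answer.** A viability stain after long storage raises the possibility of mistaking presence for competence. Likewise, a zinc-finger protein can give the correct band on a blot and still fail in a DNA-binding selection. In lung slices rewarmed in their storage solution, these chelators lower four-week metabolic activity about fivefold while staining stays similar. A metabolic study should therefore omit them and judge storage by function.

The error arises only when the conclusion reaches beyond what the marker measures. Here the stained image is itself the product, and nothing further is asked of the tissue. Its metabolism may well be poor, but that cannot change whether the pictures contain both classes of cell.

Expect viability to average roughly two-thirds of the fresh value, with wide variation, so the images as a set should supply plenty of each. Store, stain and photograph as proposed.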